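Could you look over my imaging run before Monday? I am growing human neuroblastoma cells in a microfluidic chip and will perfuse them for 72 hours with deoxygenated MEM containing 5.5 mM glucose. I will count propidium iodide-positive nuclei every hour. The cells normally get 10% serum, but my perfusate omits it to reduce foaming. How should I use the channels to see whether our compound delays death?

Hypoxic death with glucose present seems to depend on ATP spent making protein, which serum stimulates. Your perfusate could therefore prevent most of the death you want to delay. Keep 10% serum before and during perfusion, and deoxygenate through the headspace to limit foam.

First image channels with and without serum at both oxygen levels. The evidence covers one line, labs differ, and some non-neuronal tumour lines fare worse in hypoxia without serum. Then compare vehicle, compound and 5 µg/mL cycloheximide, which should protect. If your compound works, test whether it slows translation.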